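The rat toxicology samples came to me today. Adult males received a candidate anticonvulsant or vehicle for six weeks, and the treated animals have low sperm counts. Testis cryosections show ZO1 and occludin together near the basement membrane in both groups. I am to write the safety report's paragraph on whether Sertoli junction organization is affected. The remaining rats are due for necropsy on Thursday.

What would damage look like on these slides? It could look just like this. In rats, as in mice, the junctions form a mesh parallel to the tubule wall, and slicing across it leaves dots and arcs even when it is torn. For now I can write only that both proteins remain basal.

On Thursday I need whole tubules. I will tease them from fresh testes, remove interstitial cells with a brief collagenase treatment, and fix for 5 hours at 4°C in 1% paraformaldehyde in PBS with 2 mM CaCl₂. After permeabilizing, blocking and staining for ZO1, I will take confocal stacks from the surface through the junctional layer. The maximum-intensity projections must omit the far wall, which could fill gaps.

These are mouse conditions, so vehicle rats processed alongside must show a connected mesh before I believe any breaks. I will compare continuous borders with fragments in several regions per rat, since junctions change with stage. The report should also say that sensitivity to mild damage is unknown.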